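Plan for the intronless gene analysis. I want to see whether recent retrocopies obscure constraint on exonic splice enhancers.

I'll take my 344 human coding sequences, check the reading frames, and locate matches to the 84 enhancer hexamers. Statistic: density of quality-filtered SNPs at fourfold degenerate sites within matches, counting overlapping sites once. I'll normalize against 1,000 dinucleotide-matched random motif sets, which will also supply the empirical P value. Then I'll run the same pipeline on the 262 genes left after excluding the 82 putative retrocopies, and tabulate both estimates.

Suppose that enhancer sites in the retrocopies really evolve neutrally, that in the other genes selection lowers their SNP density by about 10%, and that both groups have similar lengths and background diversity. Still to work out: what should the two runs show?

With similar lengths and diversity, and assuming similar motif density, retrocopies supply about 82/344, or 24%, of the sites. The pooled reduction is therefore roughly 0.76 × 10% = 7.6%. Excluding them restores the full 10%.

Could dropping any 82 genes do the same? Random removal adds scatter but leaves the expected reduction at 7.6%, so it has no systematic tendency to strengthen the estimate. Each run also has its random motifs evaluated on the same genes. The smaller sample raises the standard error by roughly √(344/262), or 15%, while removing the neutral genes enlarges the effect by about 31%. Signal relative to noise should thus improve by roughly 15%. The exact estimates, and whether either reaches significance, will depend on the SNP counts.

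Expected table: enhancer SNP density should be about 0.92 of the control value for all 344 genes and about 0.90 for the remaining 262, probably with a somewhat smaller empirical P value. The retrocopies modestly dilute the constraint, and excluding them sharpens it.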